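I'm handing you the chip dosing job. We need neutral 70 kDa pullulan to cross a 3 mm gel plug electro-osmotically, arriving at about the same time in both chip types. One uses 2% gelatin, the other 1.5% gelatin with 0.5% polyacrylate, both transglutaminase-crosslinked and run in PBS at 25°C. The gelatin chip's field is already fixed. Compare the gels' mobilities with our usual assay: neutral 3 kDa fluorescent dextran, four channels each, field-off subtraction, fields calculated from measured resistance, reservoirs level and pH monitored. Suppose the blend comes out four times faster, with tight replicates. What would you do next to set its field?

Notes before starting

The arithmetic says to run the blend at a quarter of the gelatin field. That requires velocity to scale with field, and the ratio measured with dextran to hold for pullulan.

The first part looks sound. Electro-osmosis should be linear at ordinary fields, and turning the field down reduces heating in PBS. Resistance measurements account for electrical differences between chips, while level reservoirs and pH monitoring cover pressure flow and electrolysis. With tight replicates, I gain nothing by repeating the dextran.

Could diffusion spoil the timing? Pullulan this large should need a couple of days or more to diffuse 3 mm. Over a substantially shorter driven crossing, that mostly broadens the front, and it does so in both chips. Charge shouldn't intervene directly either, as both polymers are neutral and have no electrophoretic motion to oppose the flow.

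Size is harder to wave away. The dextran is roughly 3 nm across and should follow the water almost anywhere. The pullulan coil is nearer 15 nm, approaching the spacing I'd expect between strands in these gels, perhaps a few tens of nanometres. Equal retardation in both would cancel, and both do contain 2% polymer. But the blend has a quarter less of the material that transglutaminase crosslinks, plus charged chains that may swell the network, fill its openings or associate with the gelatin. Sieving grows steeply as openings approach the size of the coil, so a structural difference that dextran barely notices could shift pullulan's arrival considerably. I can't even be sure of the direction. Four agreeing channels only make the small probe's ratio precise.

Before fixing the setting, I'll run neutrally labelled 70 kDa pullulan through both plugs, gelatin at its fixed field and the blend at one quarter, and time the half-maximal arrival. Then I'll multiply the blend's field by its transit time divided by the gelatin's. Unequal sieving is only a risk, but I expect that single comparison to get the arrivals acceptably close.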